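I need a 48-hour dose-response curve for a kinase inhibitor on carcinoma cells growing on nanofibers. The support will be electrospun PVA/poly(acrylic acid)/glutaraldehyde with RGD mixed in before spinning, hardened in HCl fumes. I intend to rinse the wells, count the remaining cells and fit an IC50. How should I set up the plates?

These counts reflect attachment as well as survival. Water-soaked membranes gradually lose their RGD despite looking intact, so I could mistake detachment for killing. To retain it, I'll put the cured membranes straight into 1 M NaOH for 12 hours, then wash with medium until the pH stays normal. Before dosing, I'll count attached cells after shaking at 50 rpm for 10 minutes. If these membranes outperform both water-soaked RGD membranes and NaOH-treated plain ones, and keep their peptide for 48 hours in medium, I'll run the dilution series.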